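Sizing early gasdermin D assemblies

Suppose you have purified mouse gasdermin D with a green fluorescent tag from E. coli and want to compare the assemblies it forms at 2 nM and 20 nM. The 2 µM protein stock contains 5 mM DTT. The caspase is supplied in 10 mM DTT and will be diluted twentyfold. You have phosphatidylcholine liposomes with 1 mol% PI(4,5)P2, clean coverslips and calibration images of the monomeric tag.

Protecting cysteines with a reductant is customary, but at 2 nM gasdermin D, 1 mM DTT, TCEP or 2-mercaptoethanol can remove much of the bound signal. Even a reductant-free diluent leaves carryover, equal to stock concentration divided by dilution factor. Here the caspase supplies 0.5 mM DTT, and the protein adds 5 or 50 µM. Since no safe dose is known, exchange both stocks into neutral HEPES-buffered saline.

Incubate cleaved protein with the liposomes for one hour, then form bilayers. Dilute crowded samples only after incubation, because concentration affects size.

Determine dilution-corrected spot density first, since failed assemblies may simply wash off. Include uncleaved protein and a 1 mM DTT sample. Experience elsewhere is inconsistent, and the latter tests your preparation's sensitivity. Then fit Gaussians at whole multiples of monomer brightness, allowing for nonfluorescent tags. Expect chiefly dimers and trimers at 2 nM and larger forms at 20 nM.

Bacterial protein can also arrive S-acylated, mainly at Cys192. Examine this by N-ethylmaleimide blocking, hydroxylamine cleavage, thiol capture and immunoblotting, with C192A and hydroxylamine-free controls.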